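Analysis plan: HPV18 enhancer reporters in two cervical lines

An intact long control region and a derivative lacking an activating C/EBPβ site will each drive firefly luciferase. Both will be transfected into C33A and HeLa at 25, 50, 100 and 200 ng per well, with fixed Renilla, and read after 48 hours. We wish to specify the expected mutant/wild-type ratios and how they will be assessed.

These readings arise when bound factors recruit the host's coactivators to drive luciferase, so removing a site costs only what that cell was gaining from it. We therefore predict a ratio near 1 in C33A and near 0.25 in HeLa. Deficient BRM and BRG1 in C33A may be responsible. A shared twofold assumption would misdescribe both lines.

Because prior evidence is sparse and inconsistent across laboratories, a pilot will check these predictions. Responsiveness will be judged with a previously validated activating-site mutant. Induction by overexpressed C/EBPβ will not count, as it also occurs in C33A.

For each line separately, the endpoint will be the log2 ratio of areas under the normalized dose curves. HeLa will be tested against zero. C33A will be declared equivalent if its 90% confidence interval lies within ±0.5 log2 units. Pilot variability will determine replication for each line.

If C33A shows equivalence, we will confirm that the mutation abolishes binding in vitro and that the same plasmid preparations differ in HeLa. Together, these findings would establish dependence on cell type.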